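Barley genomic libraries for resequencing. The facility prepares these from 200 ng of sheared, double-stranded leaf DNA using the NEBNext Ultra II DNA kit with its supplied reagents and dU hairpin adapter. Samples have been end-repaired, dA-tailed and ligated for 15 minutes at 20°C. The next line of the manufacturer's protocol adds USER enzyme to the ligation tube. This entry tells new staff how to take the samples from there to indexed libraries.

1. Confirm that the reagents and steps match the kit manual. Poor hairpin opening is a concern when Thermolabile USER II is added to a heat-inactivated T4 DNA ligase and PEG reaction on single-stranded cDNA, which needs purifying first. These samples are in an unheated kit ligation validated for direct addition, so the standard order applies.
2. Add the specified volume of USER enzyme straight to the ligation and mix well. An extra column beforehand would lose DNA and add handling for no expected benefit.
3. Incubate at 37°C for 15 minutes. This opens the adapter so that the ligated fragments can be amplified.
4. Carry out the bead cleanup or size selection given in the manual. It removes leftover adapter and reaction components before PCR.
5. Amplify with index primers for the number of cycles recommended for this input, since unnecessary cycles add bias.
6. Clean the PCR product and check its concentration and size distribution, so that libraries can be pooled evenly.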